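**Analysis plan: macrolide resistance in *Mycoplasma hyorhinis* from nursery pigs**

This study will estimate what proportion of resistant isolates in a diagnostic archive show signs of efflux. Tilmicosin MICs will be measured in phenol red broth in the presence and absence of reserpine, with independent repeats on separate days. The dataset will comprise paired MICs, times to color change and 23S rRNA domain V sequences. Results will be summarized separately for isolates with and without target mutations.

Each MIC arises from cells growing and acidifying the broth until its color changes. An additive that slows growth can therefore lower the apparent MIC and inflate the proportion attributed to efflux. Adding the customary 20 µg/mL reserpine inhibits antibiotic-free growth in the ATCC 25934 lineage of *M. hyopneumoniae*, while 5 µg/mL preserves growth and still exposes large shifts. Those effects are known in one medium, and tolerance in *M. hyorhinis* will be checked before any MICs are collected.

1. **Tolerance cultures.** Each isolate will be grown in replicate at 10⁶ CFU/mL, without antibiotic, in 5, 10 and 20 µg/mL reserpine. Dose-matched solvent controls, untreated culture and sterile medium will run in parallel.
2. **Dose selection.** Colors will be compared when the untreated culture turns. A lag confined to reserpine wells will be attributed to reserpine, and the highest dose without lag selected. If solvent controls are also delayed, the check will be repeated with less solvent or a different one. If there is no lag, 20 µg/mL will be accepted.
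3. **Confirmation.** Daily colony counts over 96 hours must show normal growth at the selected dose.
4. **Valid runs.** Paired MIC series will contain equal solvent. An isolate's results will enter the analysis only when its antibiotic-free reserpine, solvent-only and untreated controls change color together.
5. **Classification.** The shift will equal the MIC without reserpine divided by the MIC with it. Reproducible shifts of at least fourfold will count as suggesting efflux, with no claim of demonstrated transport. Smaller shifts will not be taken to exclude it.
6. **Genotype.** Shifts will be interpreted beside domain V sequences, allowing for both mechanisms in one isolate.

For each genotype group, we will report the number of isolates meeting the shift criterion divided by the number with valid runs, and state the reserpine doses used.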